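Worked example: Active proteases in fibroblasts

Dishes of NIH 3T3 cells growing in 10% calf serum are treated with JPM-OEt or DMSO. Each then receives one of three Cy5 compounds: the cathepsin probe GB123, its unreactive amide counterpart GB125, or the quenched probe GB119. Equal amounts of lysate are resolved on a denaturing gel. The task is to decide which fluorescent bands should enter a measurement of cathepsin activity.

One might predict an empty GB125 lane, reasoning that SDS strips away unreacted probe. Albumin from the serum breaks this rule, since its labeling needs no warhead and persists through electrophoresis. Anticipate bright fluorescence around 66 kDa with GB123 and GB125, even after JPM-OEt, and faint fluorescence with GB119.

Leave that band out. Measure individually the bands at about 24–35 kDa, accepting those that diminish with inhibitor and are absent with GB125. The albumin share has no established value, so determine it from the gel in hand.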